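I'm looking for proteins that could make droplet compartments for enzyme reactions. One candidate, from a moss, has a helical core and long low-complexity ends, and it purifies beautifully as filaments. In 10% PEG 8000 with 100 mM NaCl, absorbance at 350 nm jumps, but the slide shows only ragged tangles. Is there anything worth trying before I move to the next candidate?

Tangles like these can arise when PEG pushes intact filaments together while their flexible regions remain tied up in the assembly. You may never have tested the free subunits.

Take the filaments apart before crowding them. Follow a urea titration with light scattering and circular dichroism, and pick the lowest concentration that releases subunits with their cores folded. Keep that concentration in the assay, or filaments may return. Should you need 3 M, combine equal volumes of protein in 4 M urea and a solution of 2 M urea, 20% PEG and 200 mM NaCl, both buffered. Those amounts are only a starting point.

Image after fifteen minutes beside protein in buffer, in urea alone and in your original mixture, then check any spheres for fusion. If possible, test a mutant that cannot polymerize. Droplets without urea would argue against a denaturation artifact, and that mutant would also suit your enzymes better. Drop this approach if the core unfolds before the filaments dissolve, or if condensation turns out to require assembly.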